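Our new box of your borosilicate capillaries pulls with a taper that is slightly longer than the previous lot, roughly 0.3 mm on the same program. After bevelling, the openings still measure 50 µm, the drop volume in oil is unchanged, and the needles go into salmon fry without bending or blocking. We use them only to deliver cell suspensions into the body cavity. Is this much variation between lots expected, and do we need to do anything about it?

Yes, that much variation is normal, and you do not need to change anything. Small differences in glass dimensions between lots, filament ageing and room conditions can all shift the taper slightly. Your opening size, drop volume and penetration are unchanged, and those are what matter for delivering cells into the body cavity.

Keep the same program, note the new lot number, and carry on with your usual drop volume check. If a future lot gives needles that flex or clog, run a ramp test if your puller has one, then lower the heat in small steps to shorten the taper.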